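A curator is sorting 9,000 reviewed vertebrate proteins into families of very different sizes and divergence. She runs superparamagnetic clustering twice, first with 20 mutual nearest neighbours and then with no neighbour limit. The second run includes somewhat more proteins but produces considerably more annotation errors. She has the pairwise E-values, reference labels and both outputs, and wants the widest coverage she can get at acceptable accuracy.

**1. Which proteins could be responsible for the extra errors?**

Any of them could be. Removing the limit adds edges to established clusters, probably blurring their boundaries. Previously placed proteins can account for over half the increase even though most newcomers are right. This split has little evidence behind it, so she must measure it herself.

**2. What should she calculate?**

She should label clusters having at least four annotated members with the annotation at least half share, then count false positives and false negatives. She separates proteins clustered in both runs, only the second, or only the first:

Error change = change among shared + errors among gained − former errors among lost.

**3. How can she add proteins while protecting existing families?**

She starts at K=2, scans temperature and freezes the terminal clusters, which melt without dividing into subclusters of three or more. She substitutes each cluster's most central member for it, adds all unassigned proteins, and repeats at 6, 20, 64 and all neighbours. Representatives keep their earliest assignments, including mistaken ones. She tracks coverage and (FP+FN)/(TP+FN), where TP counts true positives, stopping when additions become too inaccurate.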